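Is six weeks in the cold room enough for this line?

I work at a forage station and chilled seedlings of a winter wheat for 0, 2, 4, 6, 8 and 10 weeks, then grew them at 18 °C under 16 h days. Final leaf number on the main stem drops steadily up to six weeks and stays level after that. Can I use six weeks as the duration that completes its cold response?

Yes. Leaf counts would be a concern in timothy, where they often stay flat even though cold hastens heading or is required for it. You are growing winter wheat, in which final leaf number falls with chilling until vernalization is saturated, so the usual reading applies. Plot mean main-stem leaf number, with standard errors, against weeks of cold and take the shortest treatment on the plateau. From your description that is six weeks, with the true threshold somewhere between four and six. Report it along with your growing temperature and daylength.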